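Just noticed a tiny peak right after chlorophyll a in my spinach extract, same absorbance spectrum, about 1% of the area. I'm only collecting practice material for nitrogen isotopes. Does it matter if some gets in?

No, it doesn't matter. That's almost certainly chlorophyll a′, an epimer that occurs naturally at about that level and also forms during extraction. Its nitrogen has the same origin, and even a 10‰ difference would shift your result by only 0.1‰.

Go ahead and collect both. Clipping the main peak to avoid it is the bigger risk, because nitrogen isotopes can vary between a peak's front and tail.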